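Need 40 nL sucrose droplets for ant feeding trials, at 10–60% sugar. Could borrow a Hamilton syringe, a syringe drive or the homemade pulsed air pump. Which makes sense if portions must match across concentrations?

Borrow the Hamilton syringe and mount it in the drive. A plunger displaces the same volume whatever the viscosity, whereas 60% sucrose is roughly 40 times as viscous as 10%, so the air pump would need recalibrating for every solution.

- Use a 0.5 or 1 µL syringe, ideally the plunger-in-needle type, so that 40 nL is a reasonable length of travel. Avoid soft tubing and air bubbles, which absorb the stroke.
- Fill slowly and discard the first few drops to take up backlash. Start at about 10 nL per second, then wait several seconds for the syrup to finish flowing.
- Touch each drop onto Parafilm, checking that little stays on the needle.
- Measure ten drops per concentration under mineral oil. A 40 nL sphere is about 0.42 mm across. Check some dispensed onto Parafilm and then covered with oil too, comparing their sizes for transfer losses.
- Rinse with warm water afterwards, because dried sugar seizes the plunger.

If the drive won't take the syringe, a micrometer head pushing the plunger works well. The air pump is a reasonable fallback only if you calibrate each concentration daily. With a small diaphragm pump and a tip near 100 µm, start at full pressure and about 10 ms, since a weak drive tends to eject small drops erratically. Try the 60% first, as its smallest repeatable drop may exceed 40 nL.

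Evaporation may be your biggest error, since drops this small concentrate noticeably within a minute. Dispense immediately before the ant arrives, keep the air humid and replace any drop that isn't taken promptly.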